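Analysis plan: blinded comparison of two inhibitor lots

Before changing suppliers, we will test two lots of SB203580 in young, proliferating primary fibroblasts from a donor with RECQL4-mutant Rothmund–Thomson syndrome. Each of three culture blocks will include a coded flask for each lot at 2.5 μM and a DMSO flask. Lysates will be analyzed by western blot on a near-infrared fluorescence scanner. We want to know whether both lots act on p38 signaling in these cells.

Lots will be accepted on loss of the activated MK2 band. MK2 links p38 to HSP27, and in these cells 2.5 μM SB203580 removes its activated form without reducing phospho-HSP27 (Ser82). A phospho-HSP27 criterion could therefore fail two good lots, however precisely the scanner measures it.

1. Renew drug and vehicle daily. Collect all flasks in a block together, while the cells are cycling and without stimulating them.
2. Prepare two references: lysate from a spare culture given 30 μM anisomycin for 45 minutes, and an aliquot of lysate treated with phosphatase.
3. Run these beside the coded samples and probe for total MK2. The activated band is the higher one that intensifies with anisomycin and is absent after phosphatase. Position alone is insufficient, since MK2 isoforms can also run as a pair.
4. Score both bands in every lane before breaking the code. A block whose DMSO sample lacks the doublet is inconclusive and will be repeated.
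5. Pass a lot if its lanes lose the activated band and retain the lower one. If the activated band survives, examine the stock, dilution and feeding record. Do not increase the concentration to bring phospho-HSP27 down, as this risks inhibiting other kinases, including JNK.

Is this test certain to give us an answer? No. It requires a visible, correctly identified activated band in the control, and the pattern has not been established for every Rothmund–Thomson strain. When the controls behave, however, band loss does show drug action. It does not show complete inhibition. Whether the remaining phospho-HSP27 comes from p38 pathway activity too faint to yield an MK2 band or from a separate route is unsettled.

Our purchasing decision requires only evidence of drug action, so any lot that passes step 5 will be released for use at 2.5 μM.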